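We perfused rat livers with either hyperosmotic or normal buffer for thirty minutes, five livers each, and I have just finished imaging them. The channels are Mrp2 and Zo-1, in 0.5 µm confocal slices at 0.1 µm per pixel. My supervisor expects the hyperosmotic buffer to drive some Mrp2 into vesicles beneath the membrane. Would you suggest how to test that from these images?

A slice that thin can pass through a canaliculus's microvilli or through its empty lumen, so a faint center need not mean that Mrp2 has left. Twin Zo-1 peaks of equal height, however, mark membrane lying in your focal plane. Take your readings there.

Run 8 µm lines squarely across unbranched stretches. With Mrp2 hidden, retain lines whose Zo-1 peaks sit 0.8–2.5 µm apart, differ by no more than 15%, and flank a dip below a fifth of the weaker peak.

Now reveal Mrp2 and add up three zones on both sides. Call the 0.5 µm centered on each peak M, the neighboring 0.5 µm outward N, and a 1 µm stretch deeper in the cell F. Compute M/(N + F), average it per liver, and compare the buffers. If your supervisor is right, the hyperosmotic livers will score lower.

Keep the center out, because center/cytoplasm and inside/total tend to mute the contrast. Sectioning is only the presumed cause of that, so check the score yourself by seeing whether control livers agree and known retrieval lowers it.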